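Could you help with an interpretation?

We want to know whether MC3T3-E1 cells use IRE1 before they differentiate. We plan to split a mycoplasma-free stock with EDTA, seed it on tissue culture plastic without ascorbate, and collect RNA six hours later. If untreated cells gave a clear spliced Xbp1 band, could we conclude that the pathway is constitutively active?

Infection is the usual worry with stress in untreated cultures, but your stock is free of mycoplasma.

I am more concerned that your picture of normal life would be taken just after a manipulation. Cells respond to what we do to them, and those responses are easily credited to their nature. Primary vascular cells, for instance, seem inherently poor at expressing plasmids, probably because the introduced DNA sets off defences that suppress the gene.

Your manipulation is the split, and it will push splicing upward. You could end up describing a passing episode as a permanent feature of bone precursors.

So no, that conclusion would not follow. Healthy MC3T3-E1 cells splice Xbp1 substantially after routine passaging, most strongly at around six hours, and are back at baseline by 24. EDTA gives much the same response as trypsin. The splicing tracks attachment and spreading, although the mechanism is unsettled. Collect your baseline at least 24 hours after seeding, while cells are subconfluent, and check that it matches a subconfluent culture left alone for about 48 hours.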